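Can two careful analyses of identical material reach opposite verdicts? In magnetic resonance titrations, chemists estimate weak binding by tracking a hydrogen nucleus as a partner molecule is added. Different nuclei in the same molecule can yield different affinity rankings, for reasons not yet understood.

When gene transcripts are pieced together from short sequencing reads, two standard quality scores can likewise prefer opposite reconstructions. Here the reason is known: one prizes completeness, and the other accuracy with little duplication. In either case, selecting an indicator can select the conclusion, without the indicator's own precision giving any warning.

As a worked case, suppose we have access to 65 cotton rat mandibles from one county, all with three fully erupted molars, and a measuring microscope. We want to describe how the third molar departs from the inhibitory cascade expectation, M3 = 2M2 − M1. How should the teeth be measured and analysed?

Again, several indicators compete to represent one property. Length and area resemble the two assembly scores, since they respond to different features. A broad second molar lifts the expected area, and a slim third molar cuts the observed area, while neither affects length. Either indicator alone could make the departure seem unambiguous.

The third molar can in fact be too large by length and too small by area, though how widely this occurs is unknown. Assembly scores can be weighted by purpose, but here there is no established winner: area is the model's original variable, while length may be less tied genetically to body size.

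Measure maximum length and width in replicate, and take their product as area. On the same 65 rows, obtain D = (M3 − 2M2 + M1)/M1 for each measure and bootstrap 95% intervals for the means. Write one conclusion for length and one for area.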